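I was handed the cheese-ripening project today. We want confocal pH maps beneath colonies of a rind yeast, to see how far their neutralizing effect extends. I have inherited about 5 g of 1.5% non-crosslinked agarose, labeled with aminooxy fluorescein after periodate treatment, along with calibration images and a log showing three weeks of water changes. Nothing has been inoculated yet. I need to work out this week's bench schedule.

Above all, I need to dissolve this agarose in DMSO, precipitate it and give it a night in acetone. Three weeks of water sounds thorough, but perhaps a fifth of the signal could still move around or reach the yeast. That estimate is rough and thinly supported, so I will save a piece as my positive control.

I have 75 mg of polymer. Using solvent-resistant filters and keeping light out, I will rinse with 50 mL water, 75 mL acetone and 2.5 mL DMSO, then dissolve everything in 10 mL DMSO. I will add acetone until nothing more precipitates, filter, rinse with 50 mL acetone and soak overnight in 100 mL. Tomorrow I will filter, rinse with 25 mL water and 50 mL acetone, and start two days of air-drying.

Testing washes would miss slow leakage, so I will recast at 1.5% and photobleach several 10 µm spots, watching for 500 seconds and once for two hours. The share of bleached intensity that eventually returns is my mobile fraction. Anything above noise means I purify again before inoculating.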